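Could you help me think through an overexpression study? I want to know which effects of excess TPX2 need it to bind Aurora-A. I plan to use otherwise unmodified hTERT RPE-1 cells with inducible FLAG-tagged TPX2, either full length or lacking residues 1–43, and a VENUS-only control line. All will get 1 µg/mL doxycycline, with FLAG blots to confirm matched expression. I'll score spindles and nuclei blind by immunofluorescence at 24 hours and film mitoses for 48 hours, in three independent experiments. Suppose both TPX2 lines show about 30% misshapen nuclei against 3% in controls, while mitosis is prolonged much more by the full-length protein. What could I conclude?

Residues 1–43 contain the segments through which TPX2 docks on and activates Aurora-A, so your deletion removes the binding site itself. Could the overexpressed truncation still associate with the kinase enough to explain the shared nuclear defect? Some indirect contact on spindle microtubules is possible, but it would have to reproduce the whole effect of direct binding. If weak residual binding were responsible, you would expect fewer misshapen nuclei at matched expression, yet both lines reach about 30%. The much smaller mitotic delay also shows that the deletion has a functional effect in these cells. Residual association is therefore an unlikely explanation.

The VENUS line accounts for doxycycline and induction, and the FLAG blots address unequal dose. Endogenous TPX2 remains in all lines, so your conclusions concern binding by the extra protein.

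You could conclude that excess TPX2 produces misshapen nuclei without needing to bind Aurora-A, whereas much of the mitotic prolongation requires its Aurora-A-binding region, most plausibly through that interaction.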